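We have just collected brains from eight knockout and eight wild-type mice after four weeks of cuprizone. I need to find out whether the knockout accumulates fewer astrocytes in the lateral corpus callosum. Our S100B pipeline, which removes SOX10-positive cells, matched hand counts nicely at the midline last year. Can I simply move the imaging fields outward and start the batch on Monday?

I would plan on GFAP for those fields. Almost every GFAP-positive astrocyte at the demyelinating midline also makes S100B, whereas farther out something like one in three may not. Your hand counts could not expose this problem, because you and the software saw the same stain. A knockout that merely reduced S100B expression would look as though it had fewer astrocytes.

Spend Monday staining spare sections from both genotypes for GFAP, S100B, SOX10 and DAPI. Support for that one-in-three figure is slim, and your mutant may differ, so do not scale your counts by it.

At a fixed lateral position, count all SOX10-negative cells that show GFAP, S100B or both. Work out what proportion of this pool each antibody finds in each genotype. Commit to the one that finds a large, comparable proportion in both.

If that is GFAP, score a three-dimensional shell around each nucleus, insist on an attached soma or processes, and verify the calls by eye while blinded. Because GFAP also tracks reactivity, confirm any genotype effect with locally validated ALDH1L1.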